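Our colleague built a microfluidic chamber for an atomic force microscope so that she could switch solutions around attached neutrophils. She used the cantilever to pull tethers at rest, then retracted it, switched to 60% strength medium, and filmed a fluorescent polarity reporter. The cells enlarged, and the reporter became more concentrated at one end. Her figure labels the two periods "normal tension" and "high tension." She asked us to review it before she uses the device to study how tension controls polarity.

Labeling the hypotonic period "high tension" is customary, but it assumes that enlargement tightens the membrane. Neutrophil folds can apparently supply area at almost constant tension, whichever instrument holds the tether. By A/A₀ = (V/V₀)^(2/3), even doubled volume needs only about 60% more surface, against a reserve of roughly 100%. Her starting expectation should be an unchanged force.

She should bring the cantilever back and pull from the same cells after the switch, at the same speed and when the reporter responds. An isotonic switch will control for flow, and Arp2/3 inhibition can confirm that the cantilever resolves a real change. At constant bending rigidity, squaring the force ratio gives the apparent tension ratio. She needs enough pairs for a null result to exclude the smallest meaningful increase.

Until then, the label should read "hypotonic." Shape, curvature or osmotic side effects could explain the polarity, and confinement would help separate them. Findings differ among laboratories, and brief rises could be missed, so her own measurements must decide.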